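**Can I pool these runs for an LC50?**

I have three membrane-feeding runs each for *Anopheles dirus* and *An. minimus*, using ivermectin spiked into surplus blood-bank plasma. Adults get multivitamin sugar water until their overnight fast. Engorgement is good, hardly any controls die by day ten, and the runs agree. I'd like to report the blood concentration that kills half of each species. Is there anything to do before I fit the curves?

Your meals contain no red cells. Plasma understates killing in *An. dirus* and overstates it in *An. minimus*, so neither pooling nor a common multiplier gives blood LC50s. Healthy controls cannot expose this. Repeat with fresh whole blood and fit each species separately.

Also, vitamins given that long can raise the *An. dirus* LC50 by over half. Supply 5% syrup with 5% sucrose for the first 48 adult hours, then 10% sucrose. Most inflation disappears, and controls seem to survive better than on sugar alone. Check that tentative benefit against unsupplemented cohort-mates.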